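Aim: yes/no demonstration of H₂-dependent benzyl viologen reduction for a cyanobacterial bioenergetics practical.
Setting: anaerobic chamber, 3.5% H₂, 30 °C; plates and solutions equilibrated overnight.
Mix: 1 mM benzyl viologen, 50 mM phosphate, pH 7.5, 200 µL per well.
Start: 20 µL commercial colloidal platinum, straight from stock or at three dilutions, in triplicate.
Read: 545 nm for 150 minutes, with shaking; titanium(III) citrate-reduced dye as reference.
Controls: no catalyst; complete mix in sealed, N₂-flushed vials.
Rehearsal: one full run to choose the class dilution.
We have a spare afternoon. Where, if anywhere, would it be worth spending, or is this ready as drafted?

The weakest-looking ingredient is the 3.5% hydrogen, so start with whether it can reduce the dye at all. At pH 7.5 and 30 °C, it sets a potential near −405 mV, against roughly −360 mV for benzyl viologen. That margin would turn most of the dye into the purple radical at equilibrium, and you need only a few percent to see color.

Supply is tighter than driving force. The equilibrated solution holds about 25 µM hydrogen, enough for 50 µM radical. With an extinction coefficient of order 10 per millimolar per centimeter and a path of about 0.6 cm, that alone gives an absorbance near 0.3. Further color depends on hydrogen entering from above, but reducing a whole well takes only 0.1 µmol, the amount in less than 0.1 mL of chamber gas, and 150 minutes of shaking allows plenty of replenishment. The stronger platinum wells may run at the same transfer-limited rate or exceed the reader's range. Either would spoil a kinetic comparison, but both still say yes.

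Acidification is negligible, since at most about 1 mM of protons enters 50 mM phosphate. Oxygen bleaches the radical, but after overnight equilibration in a working chamber, little should remain. Even if the 20 µL of platinum were air-saturated, it would bring only about 5 nmol of oxygen, costing 20 nmol of radical from a 200 nmol dye pool that is continually being reduced. That would mean a lag at worst.

As for what the color proves, the wells without catalyst show whether platinum is needed, and the nitrogen-flushed vials would reveal any reductant carried in with the commercial colloid. Sealing them keeps the chamber's hydrogen out, while the titanium reference shows what reduced dye looks like. The one quantity that cannot be estimated on paper is the activity of your particular platinum, and the rehearsal already covers that at four concentrations.

It is ready as drafted. Run the planned rehearsal, choose the class dilution, and keep the spare afternoon.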